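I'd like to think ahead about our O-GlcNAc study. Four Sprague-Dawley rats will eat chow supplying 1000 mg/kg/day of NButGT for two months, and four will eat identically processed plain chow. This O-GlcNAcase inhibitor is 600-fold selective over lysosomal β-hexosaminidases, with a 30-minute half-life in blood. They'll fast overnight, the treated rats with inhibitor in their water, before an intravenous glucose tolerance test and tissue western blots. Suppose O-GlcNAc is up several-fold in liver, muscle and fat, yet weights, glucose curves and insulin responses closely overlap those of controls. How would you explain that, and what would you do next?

That's a large dose for two months, so my first thought is whether it could also inhibit lysosomal hexosaminidases and cause ganglioside storage. With a 30-minute half-life, though, blood levels should follow feeding without building up over weeks. Storage requires sustained loss of most hexosaminidase activity, which is unlikely with 600-fold selectivity. It would also have to cancel an O-GlcNAc effect neatly enough to leave weight, glucose and insulin all normal. I don't think that explains anything here.

The blots show that the drug worked in the relevant tissues, and putting it in the water covered the fast. So I'd take the result at face value: raising global O-GlcNAc several-fold this way is not sufficient to cause appreciable insulin resistance or glucose intolerance in healthy rats. O-GlcNAc may rise with nutrient excess without independently driving the resistance.

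Four rats per group could miss a modest effect, so next I'd run hyperinsulinaemic-euglycaemic clamps in a larger cohort, adding high-fat groups to ask whether elevated O-GlcNAc worsens resistance caused by diet.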